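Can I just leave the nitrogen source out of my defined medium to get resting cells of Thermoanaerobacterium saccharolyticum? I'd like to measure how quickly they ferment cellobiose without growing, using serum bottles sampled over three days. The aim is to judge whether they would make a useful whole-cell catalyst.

Check first. Nitrogen-deprived Clostridium thermocellum stops fermenting after about a day, leaving around half its cellobiose. Neither that stall nor the suggested alternative, sulfur limitation, is established here for your species.

Split one washed culture between nitrogen-free medium and sulfur-limited medium (nitrogen retained, no sulfate or sulfide, 0.01 g/L cysteine), with ample sugar. Once growth stops, compare rates per biomass by interval, counting moles of cellobiose consumed minus half the moles of glucose released.

If nitrogen-free cells stay active, keep your plan. If both fade, shorten the assay. If only nitrogen-free cells stall, limit sulfur.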